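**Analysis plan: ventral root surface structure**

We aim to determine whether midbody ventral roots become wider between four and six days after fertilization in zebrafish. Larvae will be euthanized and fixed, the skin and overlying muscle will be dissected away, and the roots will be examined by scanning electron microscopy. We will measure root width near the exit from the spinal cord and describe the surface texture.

Muscle can stay in place when living larvae of this age are being loaded with AM calcium dye, because bathing the skinned midbody labels most local motor neurons. Here, however, the images come from a scanning electron microscope, which shows exposed surfaces. A root covered by muscle would be invisible, so the dissection is necessary.

We will fix both age groups identically and lift the muscle from the same segments, taking care not to pull on the roots. Specimens will be dehydrated through graded ethanol, critical-point dried, mounted, and sputter-coated. Each processing batch will contain both ages, since drying shrinks tissue.

Roots will be imaged at a consistent magnification and viewing angle. An observer working from coded images will exclude torn or obscured roots, measure width at a fixed distance from the cord, and describe the texture. We will average widths within each larva and report the difference between ages with a confidence interval. The study will proceed with the muscle dissected away as proposed.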